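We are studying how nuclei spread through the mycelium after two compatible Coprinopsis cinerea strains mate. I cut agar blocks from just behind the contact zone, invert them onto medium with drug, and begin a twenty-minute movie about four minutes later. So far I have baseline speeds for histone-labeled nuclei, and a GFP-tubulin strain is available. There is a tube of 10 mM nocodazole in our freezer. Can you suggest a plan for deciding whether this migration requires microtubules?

Movies like these record nuclei moving on whatever tracks remain a few minutes after the drug arrives. If bundles persist, transport can continue and appear independent of microtubules. The customary yeast concentration of 50 µM invites this error. Podospora anserina, for example, retains bundles at 175 µM and takes about 350 µM for prompt, almost total loss. Establishing your dose is therefore the main task.

1. Replace the freezer stock with 10 mg/mL (33 mM) in DMSO, warming gently if necessary. Percent DMSO equals 100 × final concentration ÷ stock concentration, in the same units, so your present tube would give 3.5% at 350 µM.

2. For that top dose, use 10.5 µL of the new stock per mL of final medium. Bring lower doses and controls to the same 1.1% DMSO. Mix immediately before mounting and look for crystals, as the drug is poorly soluble in water.

3. Image the tubulin strain at approximately 30, 60, 120, 240 and 350 µM. Use the same mated hyphae, agar blocks and four-minute wait as in the real experiment. Adopt the lowest concentration that eliminates bundles by then. If none does, continued migration cannot answer your question.

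4. Record tubulin and nuclei in the same hypha wherever you can.

5. Measure the proportion of nuclei that migrate, their leading-edge speed and their greatest length across the full twenty minutes, since a short pause can resemble arrest.

6. If movement stops, wash out the drug and look for recovery, because a high dose could be toxic. Also see whether untreated nuclei follow bundles, and test actin separately with latrunculin B.

The Podospora figures come from a single species with tagged tubulin, which may affect sensitivity, and results elsewhere are mixed. Coprinopsis could need much less, so rely on what you see in step 3.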